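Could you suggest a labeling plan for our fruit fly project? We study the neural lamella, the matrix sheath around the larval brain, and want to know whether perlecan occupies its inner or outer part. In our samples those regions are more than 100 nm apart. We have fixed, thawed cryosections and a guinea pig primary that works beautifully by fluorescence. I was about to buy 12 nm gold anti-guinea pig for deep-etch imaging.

Putting that gold directly onto the primary is customary, but in packed matrix it can yield too few particles to reveal a distribution. The likely obstacle is the conjugate's bulk, which your fluorescence does not test.

Buy unconjugated goat anti-guinea pig IgG and 12 nm gold anti-goat for a three-layer stain. The unlabeled antibody serves as a bridge, potentially reaching primaries within the lamella and multiplying the sites available to gold.

Refix and quench your sections, then block overnight at 4°C with 2% IgG-free BSA. Avoid goat serum, which would capture the conjugate. Give the primary another cold night. At room temperature, try two to three hours of bridge at your fluorescent secondary's concentration, followed by two hours of gold at 1:15. Wash thoroughly after each antibody, and postfix with 2% glutaraldehyde.

Your regions are far enough apart to tolerate another 10–15 nm of linkage. The supporting evidence is slim and comes from kidney, so include a two-layer comparison, and titrate the bridge against no-primary and no-bridge controls, scoring particles per length of lamella.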